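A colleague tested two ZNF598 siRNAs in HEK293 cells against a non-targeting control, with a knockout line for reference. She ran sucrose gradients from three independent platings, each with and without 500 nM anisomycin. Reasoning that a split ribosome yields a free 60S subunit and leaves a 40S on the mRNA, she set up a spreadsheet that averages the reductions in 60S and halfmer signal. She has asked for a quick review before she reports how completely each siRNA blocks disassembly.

The gradients are suitable, but the spreadsheet needs different inputs. It assumes that halfmers will vanish when ZNF598 is gone, whereas anisomycin still induces them in knockout cells. Some may come from splitting, but their presence does not demonstrate surviving activity. Should they stay constant, her equally weighted average would give 50% even if the 60S response were abolished. Rescaling halfmers to the knockout would only magnify noise through a tiny denominator.

The spreadsheet also omits two useful signals. ZNF598 loss restrains the movement of material out of polysomes and into both 60S and 80S. The 80S peak belongs in the analysis even though her splitting model does not predict it. I recommend these changes.

1. Confirm with a short time course that her harvest time separates control from knockout well.
2. Reintegrate polysomes, 60S and 80S, dividing each by total ribosomal absorbance. Separate the halfmer shoulders the same way in every trace, and plot them on their own.
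3. Subtract each matched unstressed fraction from its anisomycin fraction to obtain Δ.
4. For every region, compute inhibition as 100 × (Δnon-targeting − ΔsiRNA)/(Δnon-targeting − Δknockout), without setting the knockout term to zero.
5. Average the regions whose control gap clearly exceeds replicate scatter. They reflect one redistribution, so disagreement needs investigating, and uncertainty must come from the platings.
6. Compare the unstressed traces, since an siRNA that lowers ribosome loading could appear to block disassembly. If they differ, examine elongation using harringtonine runoff with puromycin labelling.
7. Transfect the knockout with both siRNAs. Any effect that remains there is independent of ZNF598.

Her report should call the score provisional. Its basis is genetic deletion in a single neuroblastoma line, so her own controls must confirm the directions of change in HEK293 cells. She should not read it as the percentage of protein removed.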